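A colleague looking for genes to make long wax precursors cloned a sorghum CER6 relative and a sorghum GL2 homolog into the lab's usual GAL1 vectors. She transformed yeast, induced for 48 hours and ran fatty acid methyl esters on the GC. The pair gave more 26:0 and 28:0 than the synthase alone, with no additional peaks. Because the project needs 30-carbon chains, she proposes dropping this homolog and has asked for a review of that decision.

Retest the pair from the constitutive GPD (TDH3) promoter, on glucose for 72 hours, before dropping it. With related maize proteins, two days of galactose induction can simply raise existing products, whereas the GPD conditions allow a further two-carbon cycle. Her result could therefore come from exactly the kind of protein she wants.

1. Put each gene behind GPD on a high-copy plasmid.
2. Transform a wild-type diploid with its own elongase intact. Prepare empty-vector, synthase-only and accessory-only strains too.
3. Grow replicate cultures in selective glucose medium at 30°C for 72 hours. This package of promoter, sugar and time is the important change. Adopt all of it, because the responsible factor is unknown.
4. Use standards to establish that traces of 30:0 and longer products would be detected.
5. Record total amount and longest chain separately. A longer product found with the pair and in none of the controls supports extension.
6. Repeat in another diploid strain.

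She should not switch to an ELO deletion haploid for a cleaner background. Such hosts can fail to show extension even with GPD and confirmed expression, although it is unclear whether the deletions or the ploidy are to blame.

For now, her report should give the promoter, medium, time and host, and say that these conditions may conceal longer products. If she needs to know which condition matters, she can compare GAL1 on galactose with GPD on each sugar, harvesting at both 48 and 72 hours.

This advice rests on maize proteins, and galactose works for some Arabidopsis pairs, so only the repeat will tell her how sorghum behaves. A positive result may rely on yeast components and would not prove binding. Any claim about the gene's role in sorghum needs plant mutants or complementation.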